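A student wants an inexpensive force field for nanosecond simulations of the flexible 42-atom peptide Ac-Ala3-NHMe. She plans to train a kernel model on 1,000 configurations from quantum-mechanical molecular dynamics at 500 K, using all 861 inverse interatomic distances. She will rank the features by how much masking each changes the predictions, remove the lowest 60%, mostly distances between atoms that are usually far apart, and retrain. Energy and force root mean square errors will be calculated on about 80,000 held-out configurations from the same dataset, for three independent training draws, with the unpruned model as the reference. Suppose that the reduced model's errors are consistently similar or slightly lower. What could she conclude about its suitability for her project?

Let's follow the peptide through a nanosecond. Its bonds vibrate, its backbone twists, and occasionally its ends swing together. Atoms that are usually distant now need to repel each other or form hydrogen bonds, but we may have deleted their distances. The roughly 344 remaining features can encode that geometry indirectly, yet the kernel will only know its energetic cost if training included similar encounters.

Would our test reveal this? All 80,000 frames come from dynamics in which quantum mechanics prevented atoms from overlapping, and rare compact states barely affect the average error. In our simulation, the model itself chooses where the peptide goes for a million or more steps. One missing repulsive wall can trap it in a false fold or destabilise the run. Sampling at 500 K helps, especially for cooler simulations, but the unpruned model could also have such holes.

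We can conclude that pruning preserves accuracy on the sampled distribution, while suitability for nanosecond dynamics remains untested. She should run both models for nanoseconds at her intended temperature from extended and compact starts, monitor close approaches among deleted pairs, compare backbone populations, and check newly visited structures with quantum calculations. If failures appear, she should add those structures and restore the relevant distances.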